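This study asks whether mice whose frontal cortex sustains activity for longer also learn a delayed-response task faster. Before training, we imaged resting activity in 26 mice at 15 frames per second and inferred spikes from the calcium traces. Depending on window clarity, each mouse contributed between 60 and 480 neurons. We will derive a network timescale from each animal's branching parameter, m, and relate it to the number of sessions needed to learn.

Summing a fixed subset of neurons into slow frames can bias m downward, severely below roughly 100 cells. Using every neuron could therefore make cloudy windows resemble short timescales.

We will regress summed activity A(t+k) on A(t) and fit the slopes to b·m^k, repeating this for random neuron subsets of several sizes. Blind to learning scores, we will choose one count where the curves level off, provisionally 125 or more, and report mice excluded below it. Each mouse's average m at that count gives the predictor, τ = −Δt/ln(m), with Δt the frame interval. Because matching is an untested precaution, we will recheck the association at other counts.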